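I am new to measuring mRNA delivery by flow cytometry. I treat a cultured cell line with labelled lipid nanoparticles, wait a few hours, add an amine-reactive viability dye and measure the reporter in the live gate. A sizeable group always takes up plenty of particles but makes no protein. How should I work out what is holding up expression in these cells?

First find out whether they are healthy. These particles can damage cells, which then show ordinary uptake and hardly any expression. Display your non-expressers on forward versus side scatter against untreated cells, and stain an unfixed, treated aliquot with propidium iodide and Annexin V in calcium-containing buffer. Report cells with reduced forward scatter and positive staining separately as damaged. Your dye could be missing about half of them, though that is established only for eFluor 450 under narrow conditions. Pursue delay or endosomal trapping only in the stain-negative main population.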